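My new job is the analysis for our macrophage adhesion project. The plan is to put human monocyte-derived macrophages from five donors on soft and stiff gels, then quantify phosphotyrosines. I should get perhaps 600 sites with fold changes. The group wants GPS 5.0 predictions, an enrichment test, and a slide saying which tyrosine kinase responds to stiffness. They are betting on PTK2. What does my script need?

The threshold is the main decision. I would normally take the 4% false-positive rate and move on, but this job is about telling human tyrosine kinases apart, and their GPS 5.0 sets overlap more at 4% than at 15%. PTK2 is among those affected, along with CSF1R and JAK1, and both of those are entirely plausible in macrophages. I could easily hand the group its favourite answer on evidence that supports the other two equally well.

The rise is known for this predictor and species, so I can build it in from the start. I need two substrate tables, at 15% and 4%, with the same test and background for each. I won't treat 15% as the tiebreaker. Its sets are better separated but carry more false positives, and better identification of the real kinase hasn't been demonstrated.

The script should also export the responsive sites behind each hit, with all their assigned kinases. I'll put both rankings on the slide, and if PTK2's signal comes from sites shared with other kinases, their names go in the headline too.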